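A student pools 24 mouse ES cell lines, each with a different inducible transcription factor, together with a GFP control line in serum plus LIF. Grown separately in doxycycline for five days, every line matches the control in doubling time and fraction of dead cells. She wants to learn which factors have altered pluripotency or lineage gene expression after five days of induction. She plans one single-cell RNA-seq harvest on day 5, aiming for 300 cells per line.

Question 1. The key step is to harvest on day 5 as planned. Why is that sound?

Answer. Late collection misleads when potent factors make their cells divide slowly or die, so that undifferentiated neighbors overgrow them. That calls for a main harvest near 24 hours. Her induced lines all grow and survive like the control through day 5, so each should hold its share of the pool.

Question 2. How many cells should she expect per line?

Answer. Relative representation follows roughly exp(−Δr × t), where Δr is the net growth deficit and t is time. With Δr near zero, she should recover about the intended 300, allowing for mixing and capture variation. She needs no extra harvest.

Question 3. How should she identify responders?

Answer. She drops the 24 factors' own genes, computes about 50 principal components, and measures each cell's distance from the GFP centroid. She standardizes by the mean and SD of control distances and applies Mann–Whitney tests at adjusted P < 0.01. She then repeats this with pluripotency and lineage genes and inspects the direction of change.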